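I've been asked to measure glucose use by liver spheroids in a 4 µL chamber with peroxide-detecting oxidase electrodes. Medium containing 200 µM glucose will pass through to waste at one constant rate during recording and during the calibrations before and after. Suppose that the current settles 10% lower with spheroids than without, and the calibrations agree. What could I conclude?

A fading enzyme would also lower the current, but matching calibrations would dispose of that.

I do notice that I'm measuring a substance through its reaction product, in very little liquid. Wherever such a product collects, the signal can stay high after its source has dwindled. In a still drop, peroxide can do this to a glucose electrode, making uptake look too small and calling for a two-species model.

But that requires the liquid to stay put. Mine leaves for waste throughout, carrying peroxide off just as it does during calibration. I can divide the background-subtracted current by the slope as usual, and conclude that the spheroids are consuming enough to lower glucose at the sensor by about a tenth.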